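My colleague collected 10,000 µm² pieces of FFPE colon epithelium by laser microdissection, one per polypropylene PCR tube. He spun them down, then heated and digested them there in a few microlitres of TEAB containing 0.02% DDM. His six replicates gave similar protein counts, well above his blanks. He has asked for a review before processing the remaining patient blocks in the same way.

The detergent deserves a moment's thought, because DDM can reduce identifications when fixed tissue is processed in droplets hanging from a Teflon chip. There, the liquid touches a small, low-binding surface, so detergent probably has little adsorption to prevent. Even that finding varies between laboratories and needs checking locally.

His samples, however, spend the whole preparation in polypropylene tubes. Plastic walls can capture a substantial part of such a small sample, and there is no suspended drop to destabilise. DDM is doing its normal job, and he should keep it.

He can proceed as usual:

1. Cut matching areas at the same thickness, and confirm that each piece has reached its tube.
2. Add the same volume of TEAB with 0.02% DDM as before, and spin so that the tissue is submerged.
3. Decrosslink at his established time and temperature, keeping the tubes capped under a heated lid to limit evaporation.
4. Cool the tubes and spin down the condensate before opening them.
5. Add trypsin/Lys-C and digest at 37 °C for his usual period in the same tube, since each transfer exposes fresh surface.
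6. Stop the reaction with formic acid, load conditioned C18 tips, and run the samples in random order.
7. Search with consistent settings, specifying fixed cysteine alkylation only if he actually alkylated.
8. Carry reagent and empty-membrane blanks through every batch, and track identifications, coefficients of variation and missed cleavages against his first six replicates.

Patient groups should be spread across batches so that preparation day cannot pass for biology. If he ever moves to a hanging-droplet chip, he should compare five or more matched regions with and without DDM at that point. The present protocol is approved as it stands.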